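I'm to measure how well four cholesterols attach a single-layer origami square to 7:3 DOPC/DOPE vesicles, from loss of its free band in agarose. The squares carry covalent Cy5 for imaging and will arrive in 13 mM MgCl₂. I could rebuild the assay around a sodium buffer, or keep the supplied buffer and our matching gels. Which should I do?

The obvious worry is uneven gel staining, but with covalent Cy5 I won't be staining.

What bothers me more is carrying one concentrated ingredient through every step unquestioned. Sheer abundance can make its small effects count. I remember that heavy phosphate buffering, tolerated by bacteria on its own, can sharpen their inhibition by organic acids, possibly through ionic strength.

My equivalent is magnesium, which can hold DNA against lipid headgroups. Squares would leave the free band without help from cholesterol, and I'd overstate anchoring.

I'll rebuild, then, with no magnesium in the squares, vesicles, gel or running buffer. Spiking in NaCl wouldn't be dependable once it dispersed in the wells. I'll do five washes on a 100 kDa filter into 50 mM HEPES, 500 mM NaCl, pH 7.6, check folding by AFM, and make vesicles in that buffer. The gel will be 0.5× TAE, on ice. Other groups' results are mixed, so I'll test anchor-free squares both ways. Without magnesium, they must stay unshifted at 500 µM lipid.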